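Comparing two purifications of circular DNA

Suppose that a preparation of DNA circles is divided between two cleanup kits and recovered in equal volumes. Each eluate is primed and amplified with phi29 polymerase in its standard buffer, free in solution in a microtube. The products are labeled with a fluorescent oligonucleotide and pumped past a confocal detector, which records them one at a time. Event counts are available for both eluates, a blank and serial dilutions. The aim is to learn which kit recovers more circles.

First consider where the products grew. When circles are amplified while tethered to streptavidin-coated glass, ordinary buffer lets the DNA spread into faint forms with several peaks, and counts become unreliable. That arrangement calls for 15% PEG 4000 during synthesis. Here the DNA grew in solution, where it coils by itself and has no slide to spread over. The standard buffer is appropriate, and the existing data can be analyzed as usual.

Divide each event count by the volume that passed the detector, subtract the corresponding blank value, and multiply by the dilution factor. Use only dilutions for which blank-corrected counts against concentration have a log-log slope near one, because products arriving together can be recorded as a single event. The ratio of the two corrected concentrations gives the relative recovery. Replicate cleanups will show whether a difference exceeds ordinary handling variation.

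There is no reason to repeat the amplification with PEG. It appears to offer no benefit in solution, although that evidence is preliminary. Paired tubes with and without it would settle any doubt.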